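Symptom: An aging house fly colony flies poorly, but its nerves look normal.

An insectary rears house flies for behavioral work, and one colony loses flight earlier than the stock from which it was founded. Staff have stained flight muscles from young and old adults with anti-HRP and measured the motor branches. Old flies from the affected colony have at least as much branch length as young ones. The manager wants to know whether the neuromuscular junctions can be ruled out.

Explanation: They cannot be ruled out yet. Anti-HRP reveals neuronal membrane regardless of the condition of its synapses. In poorly flying Drosophila, branches often persist or lengthen with age while their boutons lose synaptic proteins. The proportion of boutons keeping those proteins follows the decline much more consistently than length does. That evidence is modest and comes from another species, so it needs checking in house flies.

Procedure:

1. Run a pilot on young, healthy flies to confirm that antibodies against Synapsin and dPak label the presynaptic and postsynaptic sides. Substitute validated markers if they do not. Include some old flies to estimate the size of any change.
2. Test flight in young and old adults from both colonies, then co-stain for HRP and both markers. Start with 48 hours in primary antibodies at 4°C, and check penetration in these larger muscles.
3. Choose one region of one identifiable fiber and always image it to the same depth. Otherwise, length will reflect how much tissue was sampled.
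4. Hide the marker channels while tracing branches and outlining boutons. A bouton that has lost Synapsin must remain in the total.
5. Set one threshold per marker from young flies of the founding stock. Calculate 100 × positive boutons / all boutons for each animal, and treat this as the main result.
6. Record bouton number and density, calculated as 1,000 × boutons / length in µm. Longer branches reduce density even when no boutons disappear.
7. Test the colony-by-age interaction, because the founding stock also changes with age. Allow for both gains and losses of length.

Interpretation: A steeper loss of markers in the affected colony points to defective synaptic maintenance, however extensive the branches are. Compare it with the flight scores, but do not take staining alone as proof that the junctions have stopped working.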